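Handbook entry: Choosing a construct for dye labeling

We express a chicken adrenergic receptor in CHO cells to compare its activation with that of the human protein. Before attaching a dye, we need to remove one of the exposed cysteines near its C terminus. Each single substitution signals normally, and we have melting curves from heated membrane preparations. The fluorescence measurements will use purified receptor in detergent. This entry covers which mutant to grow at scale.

1. Purify a little of wild type and every functional mutant into the fluorescence detergent, matching ligand and cholesteryl hemisuccinate. Do not shortlist from membrane curves. Losing a palmitoylated cysteine can look harmless there yet destabilize purified receptor, while a poor membrane performer may purify well.

2. Heat near 40–42 °C, adjusting until wild type decays measurably, and move timed aliquots onto ice. Rank by A(t)/A(0), where A is background-subtracted activity, so that yield does not influence the choice.

3. Map palmitate in wild type and mutants by tandem mass spectrometry, since position cannot identify the site. Search protease digests for an added 238.23 Da on cysteine. Omit reduction and alkylation, because reductants can cleave the thioester. A missing signal does not prove absence.

4. Keep the acylated cysteine and the N-terminal glycosylation sites, since both can support stability. Choose the best remaining substitution in detergent.

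5. Check its activity over a full fluorescence session. Evidence for reversed rankings comes from one receptor in one detergent system, so ours needs its own test.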